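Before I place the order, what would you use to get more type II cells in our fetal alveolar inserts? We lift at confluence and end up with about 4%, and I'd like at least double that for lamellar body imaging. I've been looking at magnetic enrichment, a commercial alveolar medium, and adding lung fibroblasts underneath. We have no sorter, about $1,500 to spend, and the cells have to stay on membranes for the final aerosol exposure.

I'd try a later lift before buying much. Fetal type II cells keep accumulating after confluence and do so better submerged, while air helps mature them. This depends on the medium, so check that yours keeps them from turning spindly (CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide is a suitable mix).

Compare these with your current method at day 21, using three inserts each:

- Stay submerged until day 14, then lift.
- Do the same, adding 50 nM dexamethasone, 0.1 mM each of 8-bromo-cAMP and IBMX, and 10 ng/mL KGF at the lift, with little or no serum.
- Use 3 µM CHIR99021 while submerged, then switch to those maturation supplements, since withdrawal helps maturation.

Count HTII-280 positive cells, as pro-SP-C overcounts in fetal cultures, and check TEER. Doubling is plausible, but if you fall short, try fibroblasts underneath. Commercial medium suits you if convenience outweighs cost, but test it first. I'd skip beads, as enrichment won't preserve identity.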